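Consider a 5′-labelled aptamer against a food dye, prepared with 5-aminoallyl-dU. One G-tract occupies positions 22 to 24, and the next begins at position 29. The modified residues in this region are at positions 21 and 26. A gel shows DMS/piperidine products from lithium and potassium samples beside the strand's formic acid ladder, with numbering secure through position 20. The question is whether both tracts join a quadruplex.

Cleavage destroys residue n and leaves n−1 labelled nucleotides, so the first tract gives fragments of 21, 22 and 23 nucleotides. Aminoallyl-dU (X) also breaks in both reactions, adding fragments of 20 and 25 nucleotides.

A reader expecting thymine-like gaps would call the X21 band G22. The real G22 becomes G23, and the real G24 becomes G29. Passing X26 adds a second guanine of error. If X21 remains visible in potassium, the first tract also seems partly exposed even when fully protected.

It follows that the ladder must be matched to A+G+X and the DMS lanes to G+X. Label positions 21 and 26 as X and set them aside. For the true guanines, subtract background, normalise to total lane signal, and take protection as 1 − (potassium intensity / lithium intensity). Strong protection across both tracts supports their participation.

The evidence for X cleavage is slight and does not predict band strength. To verify the assignment, probe the thymine equivalent, in which both additional bands should be absent.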